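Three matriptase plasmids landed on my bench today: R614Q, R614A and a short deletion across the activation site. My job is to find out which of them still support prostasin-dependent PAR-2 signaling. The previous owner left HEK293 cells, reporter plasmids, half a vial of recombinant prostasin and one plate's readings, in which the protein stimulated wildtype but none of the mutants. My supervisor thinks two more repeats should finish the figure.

Such a plate can come about even when the mutants work. Prostasin in solution drives signaling through wildtype matriptase, yet leaves R614Q at background. Repeating it would only reproduce that blind spot, and checking expression would not help me.

What I need is a plasmid for active, full-length prostasin that retains its membrane anchor. With that coexpressed, R614Q should be about as good as wildtype. For each 24-well culture I'll mix 100 ng of it with 100 ng each of matriptase, HAI-1 and PAR-2, 50 ng of serum response element firefly reporter and 20 ng of Renilla. I'll feed at 18 and 48 hours, withdraw serum overnight, and measure.

Every construct, including S805A and a no-matriptase control, gets three partners: active prostasin, S238A and vector. My score is firefly/Renilla divided by the no-matriptase ratio with the same partner.

If R614Q stays flat, I troubleshoot before judging the other two. I can't assume they will behave alike, because the contrast between formats rests on R614Q alone. A positive also won't tell me which protease cuts PAR-2.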